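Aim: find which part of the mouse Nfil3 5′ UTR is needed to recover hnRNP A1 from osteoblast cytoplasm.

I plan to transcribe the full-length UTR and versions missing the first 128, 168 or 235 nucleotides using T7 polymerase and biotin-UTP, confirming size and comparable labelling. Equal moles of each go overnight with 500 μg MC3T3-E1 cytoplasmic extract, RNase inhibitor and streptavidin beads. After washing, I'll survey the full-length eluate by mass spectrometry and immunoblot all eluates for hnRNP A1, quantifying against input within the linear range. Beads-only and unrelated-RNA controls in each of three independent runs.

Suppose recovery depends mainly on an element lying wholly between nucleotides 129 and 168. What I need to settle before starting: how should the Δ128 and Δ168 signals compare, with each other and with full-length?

Δ128 begins at nucleotide 129, so it keeps the whole element. Δ168 begins at 169 and loses it, as does Δ235. With equal moles and comparable labelling, the signals should mainly follow whether that element is present.

In crude extract, hnRNP A1 could be carried on another protein instead of touching the RNA itself. That would matter for a claim of direct binding, but my aim is to find the region needed for recovery. A bridging partner that depends on this element would be lost with the same deletion, so the predicted pattern is the same either way.

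Since recovery depends mainly on this element, any weaker contacts elsewhere may leave a little signal in the shorter RNAs, which I can judge against the beads-only and unrelated-RNA lanes.

Δ128 should therefore recover about as much hnRNP A1 as full-length, while Δ168 should recover much less than either, falling towards background and resembling Δ235. The large drop should come between Δ128 and Δ168.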